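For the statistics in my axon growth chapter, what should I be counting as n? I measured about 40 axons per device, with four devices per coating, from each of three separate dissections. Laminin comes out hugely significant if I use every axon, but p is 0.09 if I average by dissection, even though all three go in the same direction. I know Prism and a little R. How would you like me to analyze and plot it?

Report three biological replicates, with 12 devices per coating. Devices received the coating, so counting axons as independent inflates significance.

- In Prism, run a paired t test on the dissection means, or a ratio paired test if the effect is proportional. Check whether your 0.09 came from an unpaired test, because pairing removes baseline differences between preparations.
- To use the device data in R, average each device and fit `lmer(log(length) ~ coating + (1|dissection) + (1|dissection:coating), data=d)` with lmerTest. With balanced data, expect a similar answer.

I'd use the paired analysis and draw a SuperPlot, with faint axons, device means colored by dissection, and lines joining paired dissection means. Report the effect size and 95% confidence interval. If p remains 0.09, describe a consistent but imprecisely estimated increase, and fix the number of any further dissections beforehand.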